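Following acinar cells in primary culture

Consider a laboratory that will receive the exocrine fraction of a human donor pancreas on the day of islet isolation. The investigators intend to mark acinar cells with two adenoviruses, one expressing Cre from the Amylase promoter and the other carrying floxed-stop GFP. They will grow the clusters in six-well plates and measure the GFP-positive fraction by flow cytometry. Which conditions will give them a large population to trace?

Although transduction is usually performed at 37°C, these clusters yield more labelled cells when exposed overnight at 4°C and then plated warm.

Both viruses are added to the fresh tissue, each at a multiplicity of infection of 100. A million cells thus receive 100 million infectious units of each. After overnight refrigeration, the clusters are washed, seeded directly onto tissue culture plastic, and held at 37°C for five days before scoring. Just under a third of the cells can be expected to turn green, and they become duct-like in warm culture. Cells that remain cold show almost no GFP. A well given only the reporter reveals any leak, which must be resolved before tracing.

Cold preserves amylase transcripts and protein, both of which collapse over days at 37°C. It may therefore delay silencing of the promoter driving Cre, although this explanation is only partly tested and better virus delivery is also possible. Under either explanation, the laboratory should transduce overnight at 4°C and plate warm the next morning.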